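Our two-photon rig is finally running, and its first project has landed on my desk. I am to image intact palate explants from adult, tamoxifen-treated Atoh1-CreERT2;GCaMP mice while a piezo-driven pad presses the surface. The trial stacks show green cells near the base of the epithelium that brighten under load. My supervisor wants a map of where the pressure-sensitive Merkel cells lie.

A quick map would mark every responding green spot as a Merkel cell, when many could be ordinary epithelium. This Cre line can put most of its oral label in non-Merkel cells, and pressure raises their calcium as well. Optical sectioning gives me sharper pictures of those cells without identifying them.

So I will save landmarks, fix the imaged explants, and stain for GFP and keratin 8. Dividing the double-stained area by the total GFP area tells me how far I can trust the label. Matching the stain to my stacks tells me which responders belong on the map. I need my own numbers, because the problem has been documented only narrowly and our reporter may behave differently.

If the overlap is poor, I will request VGLUT3-Cre;GCaMP6f animals, the better starting choice, and stain those too. That line also labels some sensory neurons, so I must avoid fibers in these intact explants. Each map point will represent one compact cell body, 9–12 µm wide. Any later gingival map gets clustered cells only.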